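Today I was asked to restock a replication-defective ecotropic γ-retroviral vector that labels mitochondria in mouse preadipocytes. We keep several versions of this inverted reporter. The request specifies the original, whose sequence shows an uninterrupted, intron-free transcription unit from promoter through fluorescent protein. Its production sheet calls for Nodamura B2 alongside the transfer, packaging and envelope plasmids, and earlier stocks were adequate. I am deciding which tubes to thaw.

I would leave B2 in the freezer if this version had an intron that terminated the antisense transcript early. Such vectors already avoid double-stranded RNA, and B2 can then reduce their yield.

The original has no such interruption. Its whole reporter transcript can pair with the genome, so B2 still has a useful job and should recover some titer. I will thaw all four plasmids, follow the sheet, and expect fluorescent producers. Then I will titer as usual, using a dilution that gives under 20% positive cells.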